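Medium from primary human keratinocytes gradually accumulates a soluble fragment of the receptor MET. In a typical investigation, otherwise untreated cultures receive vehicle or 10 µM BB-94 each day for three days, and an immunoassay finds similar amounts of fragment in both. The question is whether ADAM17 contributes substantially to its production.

Persistent shedding under BB-94 cannot exclude ADAM17, because even high, repeated doses may spare constitutive release that requires the enzyme. Evidence for this is limited, and each system needs its own genetic test. Deplete ADAM17 stably with two independent shRNAs, confirm that depletion lasts, and compare soluble MET per cell with a non-targeting control. A decrease with both indicates dependence. Only a precisely measured lack of effect after strong depletion excludes a major role. Inhibition by overexpressed TIMP-3, but not TIMP-1 or TIMP-2, supports dependence provided the cells remain viable.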